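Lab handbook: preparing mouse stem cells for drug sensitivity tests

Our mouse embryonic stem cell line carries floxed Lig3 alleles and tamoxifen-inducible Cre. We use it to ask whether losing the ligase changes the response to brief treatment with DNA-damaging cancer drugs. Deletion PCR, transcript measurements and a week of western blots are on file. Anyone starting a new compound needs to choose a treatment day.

1. Base the treatment day on enzyme activity. In chicken DT40 cells, ligation collapses within two to three days of deletion, but the band persists beyond the onset of apoptosis around day 4. That mismatch rests on one system and one antibody, and other labs' findings are mixed, so determine the timing afresh in mouse cells.

2. Harvest induced and vehicle-treated cultures daily for five days and at day 3.5, extending the series if needed. Score apoptosis each time, because it sets the latest usable day.

3. Freeze and thaw the cells three times in hypotonic buffer, extract with 500 mM KCl, clarify and dialyze. Salt releases DNA-bound proteins, and dialysis removes the excess salt.

4. Combine 0.5 to 2 µg of extract with 50 ng of linear plasmid bearing cohesive ends. Use 20 µl containing 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT, for one hour at 25°C. These conditions mainly detect LIG3 in DT40 extracts. Include ligase-deficient mouse extracts to learn whether that holds here.

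5. Remove protein and resolve the DNA on agarose. Calculate products/(products + linear substrate), counting circles, dimers and multimers. Read residual activity from a control dilution series, since joining can saturate.

6. Check that depleted extract fails at both 0.5 and 5 µg, and that about 5 ng of purified LIG3 restores joining. Rescue argues against inhibitors or spoiled extract. Confirm independently by nick ligation of labeled oligo(dT) on poly(dA).

7. Treat and measure after activity reaches its floor and before apoptosis climbs. A visible band is no reason to delay.

8. Confirm conclusions in null cells sustained by another mitochondrially targeted ligase, because early death or traces of LIG3 could affect the outcome. Normal repair is plausible, as LIG1 and LIG4 still work inside cells.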